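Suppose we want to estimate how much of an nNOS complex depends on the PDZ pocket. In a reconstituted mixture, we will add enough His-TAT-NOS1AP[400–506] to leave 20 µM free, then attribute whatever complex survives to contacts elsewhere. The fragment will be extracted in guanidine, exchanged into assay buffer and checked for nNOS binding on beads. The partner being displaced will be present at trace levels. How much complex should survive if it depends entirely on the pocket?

Begin with what each measurement counts. Beads recover fragment whether it is held by its ExF anchor alone or also has its terminal motif in the pocket. Competition reports pocket occupancy.

In a simple model, let Kd describe overall binding and let f be the fraction of bound fragment that fills the pocket. The competition constant is then Kc = Kd/f. Thus Kc can exceed Kd in healthy material, and good binding cannot guarantee good blockade.

At free fragment concentration C, with Kd small relative to C, anchoring approaches saturation and f sets the ceiling on blockade. Overall, the blocked fraction is fC/(C + Kd), which simplifies to C/(C + Kc) only when nearly every bound fragment fills the pocket.

Native fragment has a Kc around 1 µM. Denaturing preparations compete about thirtyfold more weakly, while binding only about threefold more weakly in a no-wash pulldown. Expect half or more of the complex to survive, which you would wrongly credit to other contacts.

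Purify natively with lysozyme lysis, measure displacement of a fluorescent pocket probe at your working dose, and interpret the surviving complex against that measured blockade.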